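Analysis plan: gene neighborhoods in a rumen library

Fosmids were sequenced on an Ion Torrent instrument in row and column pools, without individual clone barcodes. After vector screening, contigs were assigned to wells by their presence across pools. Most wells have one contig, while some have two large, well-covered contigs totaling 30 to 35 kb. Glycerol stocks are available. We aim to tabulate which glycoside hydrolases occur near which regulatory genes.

Gene pairs within a contig will be counted, but pairs across contigs will be withheld until the clone is resolved. Sharing a well does not demonstrate linkage. The well could hold two clones, or one circle in which two unrelated inserts alternate with two vector copies. Ion Torrent reads cannot span a backbone, so the copies collapse and are screened out. Length will not serve as a filter, because even 35 kb with two 8 kb backbones falls under the packaging limit of about 52 kb. Vector-to-insert depth is also unusable, since every clone in a pool contributes vector reads.

For each affected well, we will take these steps.

1. We will restreak the stock and isolate fosmid DNA from one colony.
2. We will assemble long reads with vector included, requiring reads that traverse each backbone and both unique flanks.
3. We will digest at a site unique to the backbone, expecting one fragment per copy and a sum matching the circle.

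Contigs that join without vector will count as one neighborhood. Those separated by vector will be tabulated and classified independently.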